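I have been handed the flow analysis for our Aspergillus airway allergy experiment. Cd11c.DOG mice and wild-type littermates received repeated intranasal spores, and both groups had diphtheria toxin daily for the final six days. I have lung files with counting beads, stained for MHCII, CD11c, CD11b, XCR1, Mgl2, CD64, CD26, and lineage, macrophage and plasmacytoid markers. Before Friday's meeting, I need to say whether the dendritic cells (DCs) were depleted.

Each count reflects what the toxin removed and what the inflamed lung gained over six days. CD64+ inflammatory DCs can climb above control levels and cancel the entire conventional DC loss. I should therefore expect little or no fall in MHCII+CD11c+ or CD11b+ totals, even if depletion worked.

My verdict has to come from subsets. I will exclude macrophages with marker combinations, since dropping everything CD64+ would discard the expanding DCs. Then I will gate XCR1+ cDC1s, split CD11b+ cells into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, and find Mgl2+ cells within the cDC2s. The inflamed littermates will set my boundaries.

For each subset, I need 1 − (mean transgenic count / mean littermate count). If cDC1s and Mgl2+ cDC2s fall while inflammatory DCs fill the gap, I will report effective depletion with altered DC composition. If cDC1s, plasmacytoid DCs and alveolar macrophages persist, I will suspect failure.

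Evidence for this offset covers one strain, model and time point, so I will plot our subsets beside the totals to check.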